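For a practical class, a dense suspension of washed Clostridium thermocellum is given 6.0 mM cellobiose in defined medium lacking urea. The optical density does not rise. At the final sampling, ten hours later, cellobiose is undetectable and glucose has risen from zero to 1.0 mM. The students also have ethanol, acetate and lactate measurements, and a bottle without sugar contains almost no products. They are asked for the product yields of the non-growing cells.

**Question 1. How do these readings arise?**

Cells without a nitrogen source cannot keep building biomass, but their existing enzymes still break down cellobiose. Most is fermented, while some escapes as glucose. Stored glycogen can also give products, although the sugar-free bottle suggests that it contributes little.

**Question 2. When does leaving out urea give a misleading result, and has it here?**

It misleads in assays lasting beyond about a day, when fermentation can halt with around half the sugar untouched. A shortage of ammonium for glycolytic enzymes is a possible cause, and the remedy is to retain urea and restrict sulfur. These cells, however, finished their cellobiose within ten hours. That stall never occurred, so the class can use the experiment as it is.

**Question 3. How should the yields be calculated?**

Two glucose molecules correspond to one cellobiose, so the amount fermented is 6.0 − 1.0/2 = 5.5 mM. Divide each product's increase in mM by 5.5. Report moles per mole of cellobiose fermented, stating that the incubation lasted ten hours without nitrogen.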